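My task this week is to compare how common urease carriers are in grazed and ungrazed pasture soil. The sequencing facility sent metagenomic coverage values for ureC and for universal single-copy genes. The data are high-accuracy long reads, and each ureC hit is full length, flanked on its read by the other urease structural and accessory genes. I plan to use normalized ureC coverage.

Required subunits occur together, so a marker that greatly outnumbers its partners is suspect. That worry arises with short reads, where a fragment of some other protein can be counted by mistake. My hits are entire genes with their partners on the same molecule, which settles their identity.

I'll proceed as planned, dividing ureC coverage by its mean copies per carrier and then by mean single-copy coverage. I'll compare the resulting fractions between grazed and ungrazed soil and report them as the genetic capacity to break down urea.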